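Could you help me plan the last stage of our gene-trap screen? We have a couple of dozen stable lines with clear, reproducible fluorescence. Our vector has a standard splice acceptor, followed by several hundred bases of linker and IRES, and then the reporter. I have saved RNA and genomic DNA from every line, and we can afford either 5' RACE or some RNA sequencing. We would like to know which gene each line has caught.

Most people would begin with primers or a read search just behind the standard acceptor. I would begin inside the reporter's coding sequence, because every transcript that produces fluorescence has to keep it. Splicing can pass over the intended site and land just before the reporter, deleting everything between. An assay aimed at that interval then fails or detects only a minority isoform, however bright the line is.

First, choose reporter regions that are not shared with any other fluorescent marker present.

Second, recover the upstream sequence. For RACE, start with antisense primers 200–300 bases past the start codon for cDNA synthesis, 120–180 for the first PCR and 50–100 for the nested PCR. Sequence undersized products as well. For RNA sequencing, favor long reads and small pools, so that junctions are well sampled and include mappable host sequence. Scan both orientations for enough of the reporter's first bases to exclude genomic matches, and keep pairs whose mate also matches the reporter.

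Third, let those sequences locate the junction. Move upstream from the reporter until they depart from the vector. Strip off the vector bases before mapping the host portion.

Fourth, validate each assignment. Look for an AG immediately before the junction in the vector and a splice donor on the host side. That donor may belong to an unannotated exon tens of kilobases ahead of the coding region. Flanking PCR on your saved DNA should place the insertion downstream and in the matching orientation.

Finally, compare acceptors between lines and inspect cassette coverage if you have it. Low IRES coverage is only suggestive, because structure can suppress it. Where junctions show that the IRES is gone, examine the host reading frame.

Support for this behavior is limited, its cause is unresolved, and the RACE layout is an inference. Your first few lines will show how your vector behaves.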